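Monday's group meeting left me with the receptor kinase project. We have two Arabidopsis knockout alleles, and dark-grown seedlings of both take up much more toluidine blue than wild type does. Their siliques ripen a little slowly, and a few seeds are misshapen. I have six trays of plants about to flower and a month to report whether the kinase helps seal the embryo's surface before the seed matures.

What would count as an answer? Blue seedlings won't do, because the surface could be sound in the seed and give way later, perhaps under the strain of rapid expansion. I have to stain dissected embryos.

The slow ripening makes staging my biggest worry. Even normal embryos take up dye when young. Their cuticle looks continuous by heart stage, yet only starts tightening around mid torpedo, so a lagging mutant could look defective. I'll mark flowers at opening, stain a wild-type age series, and choose a day when embryos are fully expanded, undried and largely dye-resistant. Then I'll verify that both alleles have reached that stage too.

After removing embryos with fine forceps, I'll discard injured ones and load the rest into baskets. They go into 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20 for one minute, followed by five rinses in plenty of tap water. I'll photograph them beside undyed controls and score many, keeping malformed ones separate, since a real defect may show in only about half. Excess staining would support a role in the seed. Wild-type staining would point to later failure.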